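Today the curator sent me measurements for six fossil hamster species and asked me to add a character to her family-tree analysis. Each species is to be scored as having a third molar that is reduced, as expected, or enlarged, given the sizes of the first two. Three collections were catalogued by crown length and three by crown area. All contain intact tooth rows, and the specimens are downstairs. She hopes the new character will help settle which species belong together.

Half these species would be scored on length and half on area. Those scores are not interchangeable, since the same teeth can land on opposite sides of the inhibitory cascade prediction when width and length follow different trends along the jaw. I might end up grouping hamsters by cataloguing habit.

Converting everything to one measure would only hide that dependence, as neither is demonstrably preferable. I need to go downstairs, measure maximum length and width with repeats, and obtain area as their product. Within each species, identical rows will supply both versions of D = (M3 − 2M2 + M1)/M1, with 95% bootstrap intervals around the means.

My table will show the two directions side by side. Two entirely negative intervals earn "reduced", and two entirely positive ones earn "enlarged". Other species keep their measure-specific results while I examine their width ratios. With reversal known from only one species, I have no idea how often it will arise here, but the curator should see any cases before building her tree.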